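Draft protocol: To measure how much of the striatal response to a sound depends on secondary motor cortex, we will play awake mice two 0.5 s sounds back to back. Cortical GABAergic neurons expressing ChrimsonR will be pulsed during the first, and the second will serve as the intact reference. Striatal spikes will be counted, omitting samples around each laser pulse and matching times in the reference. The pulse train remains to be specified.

Comments: Light artifacts are the obvious concern, but those samples are omitted. The weaker point is a reference taken immediately after a perturbation. Networks silenced through their inhibitory cells can, for unknown reasons, take much longer to recover than channel and synaptic kinetics predict. Your "intact" response could therefore lack cortical input too, making cortex seem less important than it is.

With ChrimsonR, about 10 Hz can be enough in this cortex, while faster trains can suppress it beyond the light. The evidence is sparse, so set the train as follows.

1. Start with 2 ms, 2 mW pulses of 635 nm light.
2. Record cortex in awake, expression-matched mice at 5, 10, 20 and 40 Hz.
3. Take the lowest rate that silences it almost entirely.
4. Confirm that firing recovers before the reference spikes are counted, and delay the second sound if necessary.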